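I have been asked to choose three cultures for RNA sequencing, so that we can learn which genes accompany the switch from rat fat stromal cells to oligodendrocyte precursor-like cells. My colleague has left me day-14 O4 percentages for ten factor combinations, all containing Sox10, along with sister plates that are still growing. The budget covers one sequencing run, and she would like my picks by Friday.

My picks must be cultures that really convert, and these percentages cannot identify them. Sox10 by itself drives O4 and cell division, so I could end up sequencing partly changed stroma. Conversion only emerges at three to four weeks, so Friday is too soon. I will stain sister plates at weeks four and six for myelin-associated glycoprotein (MAG), which appears early in this system, and choose the highest fractions of small, branched, MAG-positive cells. Untreated cells lack MAG but already carry MBP, MOG, CNPase and O1. Because only one laboratory supports this, I will verify it with vector-only and Sox10-only wells.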